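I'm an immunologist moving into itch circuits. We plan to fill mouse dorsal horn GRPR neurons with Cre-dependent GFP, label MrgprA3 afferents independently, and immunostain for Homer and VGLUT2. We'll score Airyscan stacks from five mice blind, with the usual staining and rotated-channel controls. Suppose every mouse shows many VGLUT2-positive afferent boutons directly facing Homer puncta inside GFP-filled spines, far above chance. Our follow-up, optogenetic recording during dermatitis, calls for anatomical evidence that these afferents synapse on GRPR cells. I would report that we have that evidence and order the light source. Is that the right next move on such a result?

My first concern is that the superficial dorsal horn is crowded, and Airyscan cannot resolve a synaptic cleft, so a bouton could touch a dendrite while signalling to something else. Your criterion is much stricter than touching, though. Homer marks excitatory postsynaptic sites, and you require it inside the filled spine, facing an identified bouton equipped to release glutamate. Some assignments will be wrong, but blind scoring far above the rotated control in all five mice is hard to explain by crowding.

Next I wonder about the bouton's other partners. Nonpeptidergic afferents can form glomeruli, where one terminal contacts several dendrites and receives inhibitory contacts itself. That means GRPR cells may share the input, but you aren't claiming exclusivity, and inhibitory contacts would not account for Homer in the spine. Bleed-through and nonspecific antibody binding are covered by your staining controls. GFP filling is also an unlikely way to create such specializations, and these cells receiving input from itch afferents fits their location and known role.

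Dermatitis could change afferent excitability or synaptic strength, and repeated light pulses can fatigue C-fibre transmission. Those possibilities affect what you will record, but they don't weaken the anatomical observation, and finding out how the connection behaves is the purpose of the follow-up. Electron microscopy would add certainty about individual contacts while being very unlikely to change this decision.

So yes, on that result I would be confident in reporting anatomical evidence, at the light-microscopic level, that MrgprA3 afferents form excitatory synapses on GRPR neurons. Order the light source.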